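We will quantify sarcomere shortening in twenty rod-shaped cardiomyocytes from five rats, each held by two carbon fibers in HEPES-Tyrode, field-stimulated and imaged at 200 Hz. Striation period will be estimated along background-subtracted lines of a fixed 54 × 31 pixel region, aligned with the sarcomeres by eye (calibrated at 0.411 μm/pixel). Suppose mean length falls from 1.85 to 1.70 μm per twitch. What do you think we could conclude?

Measuring sarcomere length from striation period originated with skeletal muscle fibers, and it relies on straight, regular bands that stay in register and in focus. Rod-shaped ventricular myocytes meet those conditions well over short distances, and the carbon fibers help to limit movement. Imaging at 200 Hz provides tens of frames per twitch.

Oblique alignment would inflate length by the reciprocal of the cosine of the angle, about 0.4% at 5° and 1.5% at 10°. A constant error cancels from fractional shortening. Producing the whole change would require a rotation of roughly 23° into alignment on every beat, which would be conspicuous and is implausible in a cell held at both ends.

The small region also deserves a calculation. Its 22.2 μm length contains twelve to thirteen sarcomeres at 4.5 to 4.1 pixels each, comfortably above the sampling limit. Simply picking the tallest bin of an unpadded Fourier transform would give steps of about 0.14 μm, as large as the twitch. However, the usual interpolated spectral or autocorrelation estimates resolve much finer changes, and a smooth trace rather than jumps between two values would confirm this immediately.

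The result would support real sarcomere shortening of about 0.15 μm, or 8%, from a plausible diastolic length of 1.85 μm. That is a credible contraction for healthy rat myocytes, and it describes the sampled regions at the fiber load, pacing rate, calcium concentration and temperature used.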